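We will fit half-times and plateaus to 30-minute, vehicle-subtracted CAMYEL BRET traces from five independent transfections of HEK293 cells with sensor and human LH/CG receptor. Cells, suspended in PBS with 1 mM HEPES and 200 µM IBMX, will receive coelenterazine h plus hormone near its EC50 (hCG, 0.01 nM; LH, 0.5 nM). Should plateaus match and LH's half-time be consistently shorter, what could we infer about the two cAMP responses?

Let's first ask what could flatten these traces. CAMYEL has a finite range, and IBMX encourages cAMP to build up. If both responses hit a ceiling, we would see matching plateaus, and the larger response would merely look faster. But we are dosing near each EC50, so provided those values describe this readout under similar conditions, we should be around half the maximal signal. The doses would have to be several times more effective than intended to approach the ceiling. A saturating hormone or forskolin well would readily confirm that headroom. Fading luminescence is also unlikely to create the difference, because we take a ratio and subtract a matched vehicle trace.

Next, we have fifty times more LH than hCG. For simple binding, the approach rate is the on-rate times concentration, plus the off-rate. LH could therefore settle sooner because it is more concentrated, dissociates faster, or both. That could readily account for the whole timing difference, so it limits our mechanistic claims. The faster response would still be real, and equally effective doses are a sensible basis for comparison.

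We could infer that, at these roughly equally effective concentrations, LH brings cAMP to about the same level sooner than hCG, while hCG achieves that level with about fiftyfold less hormone. The responses would differ in kinetics despite similar size. Matching plateaus are largely expected from our dose choice and would not establish equal maximal efficacy, and the half-times would not tell us whether binding or a later step sets the pace.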